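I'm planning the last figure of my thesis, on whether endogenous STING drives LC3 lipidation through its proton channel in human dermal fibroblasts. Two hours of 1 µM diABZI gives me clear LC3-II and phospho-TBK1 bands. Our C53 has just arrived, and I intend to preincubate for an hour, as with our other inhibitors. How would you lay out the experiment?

Preincubation is standard for inhibitors, but C53 alone can gather STING into puncta, and even adding it alongside diABZI largely prevents Golgi arrival. The stranded protein still switches on TBK1. You would get a convincing blot without knowing whether lipidation failed through channel block or misplacement. Experience differs among labs and covers few cell lines, so test this in your fibroblasts.

Spend your first day on timing. Give diABZI alone, fix at 0, 30, 60, 90 and 120 minutes, and label STING, GM130 and LC3. Measure the share of each cell's STING signal lying within the Golgi. You want its maximum, ahead of any LC3 puncta.

Next, stimulate fresh cells, add C53 at that moment, and keep it there until lysis at two hours. Be punctual, since lipidation saturates by then and C53 won't reverse it. Include each compound alone and both added together.

Prepare matching coverslips for confocal imaging. If STING moves into and beyond the Golgi with delayed C53 while LC3-II induction disappears, you have pharmacological support for a channel requirement.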